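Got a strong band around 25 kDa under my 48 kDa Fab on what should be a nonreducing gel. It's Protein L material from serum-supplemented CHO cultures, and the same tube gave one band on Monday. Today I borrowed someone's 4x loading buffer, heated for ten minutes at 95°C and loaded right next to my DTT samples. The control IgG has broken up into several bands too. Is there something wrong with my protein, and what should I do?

Your protein is very probably fine, and it has been reduced during the gel prep. A Fab separates into light chain and Fd, both around 25 kDa, when its interchain disulfide breaks. The same tube was clean on Monday and your control IgG fell apart too, which points to something both samples met today.

The likely causes, in order, are:

1. The borrowed buffer contains reductant. Many 4x stocks have DTT or mercaptoethanol added without the label being updated. Ask the owner, and switch to buffer you know is reductant-free.
2. DTT spread from the neighbouring lanes. This usually affects the nearest lanes most, sometimes just one side of a band. Leave two or three lanes between reduced and nonreduced samples, or use separate gels.
3. The heating was too harsh. Ten minutes at 95°C encourages disulfide scrambling by free thiols, although this usually gives fainter extra bands. Use 70°C for five to ten minutes.

One gel with no DTT samples on it should settle this. Load about 2 µg each of Fab and control IgG in three ways: known nonreducing buffer at 70°C, that buffer at 95°C, and the borrowed buffer at 70°C. Keep the borrowed buffer lanes well away from the rest. Splitting only in the borrowed buffer identifies that as the culprit, while splitting only at 95°C implicates heat. If everything is intact, today's problem was most likely the neighbouring DTT.

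For routine nonreducing gels, adding about 20 mM fresh iodoacetamide or N-ethylmaleimide before heating blocks free thiols and suppresses scrambling. It won't reliably compensate for a buffer full of reductant.

Only if the Fab still splits under gentle conditions while the IgG stays intact would I investigate the tube itself, using size exclusion and a binding assay. A faint 25 kDa band is common in Fab preps, so if the rerun looks like Monday's, carry on using it.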